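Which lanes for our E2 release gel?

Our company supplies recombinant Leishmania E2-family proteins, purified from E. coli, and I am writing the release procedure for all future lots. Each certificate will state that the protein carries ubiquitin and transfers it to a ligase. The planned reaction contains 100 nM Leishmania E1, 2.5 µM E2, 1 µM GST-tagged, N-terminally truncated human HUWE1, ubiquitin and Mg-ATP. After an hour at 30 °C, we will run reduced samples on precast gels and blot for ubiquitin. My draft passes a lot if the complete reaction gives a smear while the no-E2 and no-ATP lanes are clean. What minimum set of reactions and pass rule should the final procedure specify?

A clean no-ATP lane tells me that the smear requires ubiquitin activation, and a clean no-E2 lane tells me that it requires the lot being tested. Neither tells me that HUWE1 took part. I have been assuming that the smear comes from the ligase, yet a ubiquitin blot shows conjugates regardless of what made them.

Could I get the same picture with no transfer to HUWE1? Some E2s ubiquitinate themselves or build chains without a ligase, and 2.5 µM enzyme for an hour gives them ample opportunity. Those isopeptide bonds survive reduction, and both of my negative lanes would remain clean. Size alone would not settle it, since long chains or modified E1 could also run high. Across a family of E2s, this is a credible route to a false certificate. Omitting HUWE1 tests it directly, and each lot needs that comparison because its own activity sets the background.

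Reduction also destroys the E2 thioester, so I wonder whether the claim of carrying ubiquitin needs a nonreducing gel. Could a lot that never carries ubiquitin pass all four lanes? It could if its mere presence helped HUWE1 obtain ubiquitin some other way, since leaving the protein out cannot distinguish presence from catalysis. I could not predict such a bypass from ordinary HECT chemistry. It is an empirical quirk, sparsely documented and unexplained, that truncated GST-HUWE1 can give an E2-dependent smear with a variant lacking the catalytic cysteine.

So the nonreducing gel is needed. Even that proves only loading, and onward transfer needs a comparison with the same E2, properly folded, with its active cysteine changed to alanine. If that protein also smears, the lot may be good, but the blot cannot show it.

I will require two results for release. Ten minutes with E1, ubiquitin and Mg-ATP must yield a band about 8.5 kDa above the E2 that disappears on reduction. The complete HUWE1 reaction must then smear beyond the no-HUWE1 lane, with clean no-E2, no-ATP and equal-concentration dead-E2 lanes. Relying on omissions alone risks certifying inactive protein.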